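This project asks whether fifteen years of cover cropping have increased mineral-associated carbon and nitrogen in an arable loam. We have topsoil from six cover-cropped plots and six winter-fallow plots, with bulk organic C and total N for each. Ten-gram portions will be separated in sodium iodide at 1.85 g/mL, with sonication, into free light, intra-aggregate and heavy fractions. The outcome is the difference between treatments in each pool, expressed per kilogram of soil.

Heavy fractions will be dried without washing. Rinsing sodium-saturated soil mobilises organic matter, and three rinses can remove around a tenth of total carbon. Richer soils may lose more, which could hide a cover-crop benefit.

We will first confirm that the iodide contains negligible C and N and calibrate sonication in it. After the last spin, we will aspirate the liquid and dry each pellet, with its transfer water, to constant mass at about 50 °C in a tared dish. It will be weighed salt and all, ground whole and stored in a desiccator. Any carbonate-bearing subsamples will be weighed and acid-fumigated in a hood, since iodine may form. Halogen trapping will be agreed with the analyst. Light fractions will be rinsed.

Each pool equals measured concentration × fraction mass / starting dry soil mass. Including salt in both concentration and mass cancels its dilution.

Alongside treatment differences, we will report summed pools as a percentage of bulk content. Nitrogen conclusions will be tentative, because iodide separations can leave a fifth to half unrecovered.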